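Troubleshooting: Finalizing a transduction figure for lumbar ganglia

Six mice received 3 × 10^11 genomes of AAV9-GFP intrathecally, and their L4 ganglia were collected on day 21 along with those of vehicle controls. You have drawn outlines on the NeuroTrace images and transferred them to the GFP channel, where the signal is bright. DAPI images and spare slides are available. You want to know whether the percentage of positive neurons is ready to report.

The figure as it stands may be too low, and it could make injured ganglia pass for healthy ones.

Cause: At this dose, some very bright neurons can lose their Nissl signal and never receive an outline. Other neurons may be gone, with satellite cell nodules in their place.

Check: With groups concealed, display your outlines over unsaturated GFP. Mark any unoutlined cell of neuronal size and shape that has a clear nucleus, and note questionable ones separately. Record knots of small nuclei, but never count them as neurons. Have adjacent hematoxylin and eosin sections rated blind for mononuclear cell increases and nodules, and compare neuron numbers and sizes with controls.

Remedy: Apply the same vehicle-based threshold everywhere. With N original outlines, P positives among them and A newly marked positives, calculate 100 × (P + A)/(N + A) per mouse. Show 100 × P/N as well, since this fix lacks formal validation. If lesions exist, report them and express transduction as a share of the remaining neurons. If A is near zero and the tissue looks normal, your first figure stands.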